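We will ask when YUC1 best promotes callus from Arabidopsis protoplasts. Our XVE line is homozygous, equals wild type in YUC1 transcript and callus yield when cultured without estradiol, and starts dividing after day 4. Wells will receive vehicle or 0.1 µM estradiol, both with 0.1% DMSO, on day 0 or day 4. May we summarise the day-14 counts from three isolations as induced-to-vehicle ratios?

Many reviewers would query solvent stress on fragile protoplasts, but DMSO is equal in both arms. I looked harder at the denominator, which treats an idle promoter as contributing nothing. Such promoters often allow some expression, and with YUC1 this can raise callus yield enough to shrink the ratio or push it below one. For that to happen, however, uninduced cultures must already behave differently from cultures without the transgene. Yours match wild type in both expression and the very outcome being measured, so the denominator conceals no gain.

The ratios are therefore appropriate. Divide each induced efficiency by that of the vehicle well treated on the same day in the same isolation. Then compare the two induction times using log ratios, with isolation as a block, and show all three replicates.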